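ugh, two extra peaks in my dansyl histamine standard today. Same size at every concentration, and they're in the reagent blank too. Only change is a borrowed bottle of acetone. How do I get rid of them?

The borrowed acetone is almost certainly the source, so remake your dansyl chloride in fresh HPLC-grade acetone, along with anything else that bottle touched. Constant peaks that also appear in the blank aren't coming from histamine, so an aqueous histamine stock is fine to keep. If there's no good acetone around, HPLC-grade acetonitrile works at the same reagent concentration, provided you use it for both standards and samples.

To confirm, prepare two reagent blanks side by side, one with each solvent, dissolving the dansyl chloride from solid in clean glass. If only the borrowed acetone gives the peaks, you're done.

If both do, suspect amine contamination in the buffer or water and replace those next, followed by any quenching solution. Ammonia is a common culprit because it dansylates readily, so keep open bottles of it away from your reagents. If the peaks persist, inject plain mobile phase to check for a contribution from the instrument.

Today's curve is still usable if both peaks are fully resolved from histamine and any internal standard, and the slope matches your usual value. If either overlaps, remake the standards instead of subtracting the blank. Once you have a clean bottle, keep it just for derivatisation.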